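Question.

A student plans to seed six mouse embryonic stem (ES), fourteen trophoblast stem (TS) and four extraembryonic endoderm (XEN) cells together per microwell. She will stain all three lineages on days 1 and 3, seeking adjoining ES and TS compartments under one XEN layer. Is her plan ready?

Model answer. Two components share a binding partner, so one might displace the other. In reconstituted DNA repair, a mismatch sensor suppresses a polymerase's background activity, possibly by taking the clamp that both use. Such exclusion needs enough competitor to occupy the partner. XEN binds ES more strongly than TS does, and about ten XEN cells can enclose the ES cluster and shut TS out.

She is seeding four, too few to cover ES during early sorting. TS can attach, and XEN can spread over both afterwards. She should proceed, expecting only a minority of correct structures, as is normal. Laboratories report mixed results on XEN dose, and her planned stains will check how her lines behave.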